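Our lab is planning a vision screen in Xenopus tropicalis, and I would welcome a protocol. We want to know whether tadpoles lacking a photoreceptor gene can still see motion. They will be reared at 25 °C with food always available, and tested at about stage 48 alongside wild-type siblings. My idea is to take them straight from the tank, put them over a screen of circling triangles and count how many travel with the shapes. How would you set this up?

Settle the feeding schedule before you test any mutants. In Xenopus laevis around stage 48, satiated tadpoles often swim too little over such a display to be assigned a direction. If yours do the same, animals straight from the tank could score poorly with perfectly good eyes. Withholding food for 24 hours works for laevis reared at 16 °C. All of that is practical know-how, and the fast may be neither helpful nor harmless in a different species kept warmer, so use it as your starting point and check it.

1. Split a wild-type clutch. Withhold food from half for 24 hours, watching their condition, and feed the rest just before testing.
2. Test several dishes from each half, in clean medium and at the same time of day. The laevis arrangement is three to five animals per 15 cm dish of 0.1× Marc's Modified Ringer's solution.
3. Run clusters of triangles around the outer part of the dish at 18 degrees per second.
4. At 15 minutes, classify every tadpole as clockwise, counterclockwise or other, meaning still, crossing the middle or colliding. Note which ones are still.
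5. Reverse the display, classify them again 15 minutes later, and average the two phases.
6. Compare the halves on two separate counts: how many animals swim, and how many of those swimmers follow the pattern.

In the screen itself, include animals known to be blind. In laevis, around 80% of sighted tadpoles go with the pattern, but so do around 40% of blind ones, and you will need your own baseline for tropicalis. A mutant that doesn't move has not been shown to be blind.

If the fasted half stays healthy and gives you more scorable swimmers, adopt the fast. If the fed half swims just as readily, keep feeding, and if the fasted animals weaken, shorten the fast and recheck. Then put mutants, siblings and blind controls on that one schedule and run the screen.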